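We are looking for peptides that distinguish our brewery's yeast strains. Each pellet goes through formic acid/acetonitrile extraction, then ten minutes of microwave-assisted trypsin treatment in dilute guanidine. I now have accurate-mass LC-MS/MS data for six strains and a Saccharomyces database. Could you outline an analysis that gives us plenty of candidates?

Short, hot digests often leave most peptides only partly cut, and a default search cannot report those beyond its two missed cleavages. Begin with five, admitting masses to about 6,000 Da and correspondingly greater lengths and charges. Check that range against all fragmented precursors, including unassigned ones, using M = z × (m/z − 1.0073). At a fixed 1% FDR, step the limit from two through five, onward if needed, and choose where counts level off. Your peptide list could double or better, but that expectation comes from bacteria, so confirm it in these searches.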